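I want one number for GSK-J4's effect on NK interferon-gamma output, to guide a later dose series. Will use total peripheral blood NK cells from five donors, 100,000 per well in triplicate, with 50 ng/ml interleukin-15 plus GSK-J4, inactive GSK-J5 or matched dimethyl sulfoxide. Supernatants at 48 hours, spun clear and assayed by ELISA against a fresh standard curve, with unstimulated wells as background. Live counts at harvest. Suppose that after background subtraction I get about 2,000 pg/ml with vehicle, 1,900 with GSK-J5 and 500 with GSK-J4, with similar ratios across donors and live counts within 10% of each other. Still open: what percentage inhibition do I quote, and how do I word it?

Against vehicle, inhibition is 1 − 500/2,000 = 75%. Against GSK-J5 it is about 74%, so the choice of control hardly matters. Similar live counts rule out wholesale cell loss. Could GSK-J4 be depleting a small, high-producing subset such as CD56-bright cells? Possibly, but that would only matter for a per-cell claim. My dose series concerns total output, which falls by the same amount either way. I will calculate inhibition within each donor and give the mean, spread and concentration used.

Wording: "GSK-J4 reduced interleukin-15-induced interferon-gamma secretion from total blood NK cell cultures by about 75% relative to vehicle at 48 hours (five donors; GSK-J5, about 5%; live counts within 10%)."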